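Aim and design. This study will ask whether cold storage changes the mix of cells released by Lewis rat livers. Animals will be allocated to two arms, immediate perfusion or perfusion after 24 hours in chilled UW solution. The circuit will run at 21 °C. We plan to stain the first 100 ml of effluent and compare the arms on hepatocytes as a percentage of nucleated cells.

Analysis. First-effluent percentages mislead when severely injured livers must be ranked against moderately injured ones, as 72 hours of storage reads lower than 24. Our only contrast is between fresh and 24-hour livers, which this sample separates clearly.

We will therefore analyze the first effluent as planned. For each liver, we will divide whole, nucleated ASGR1-positive cells lacking leukocyte and endothelial markers by all nucleated cells and multiply by 100. Treating the liver as the experimental unit, we will plot every value and report the difference between arms with its confidence interval.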